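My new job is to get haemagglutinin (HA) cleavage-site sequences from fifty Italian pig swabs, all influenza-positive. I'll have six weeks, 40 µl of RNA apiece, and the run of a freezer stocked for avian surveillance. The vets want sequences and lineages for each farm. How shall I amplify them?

These are several related targets, and the reagents to hand were chosen for a different branch of the family. Whatever lacks the expected signature will go unrecorded. I'm reminded of plankton counts, where the normally orange-fluorescing symbiont Richelia sometimes appears red, nobody knows why, and gets overlooked.

My signature would be the primer-binding sequence. I could use up the RNA and leave whole farms untyped. Indeed, bird-validated universal HA primers can miss most European swine swabs, even strong ones, probably from mismatches. Rough yields are 15%, or 75% cumulatively with lineage-matched primers.

So I won't order yet another degenerate pair. I'll design four from recent regional alignments, for avian-like H1, human-like H1, pandemic H1 and H3, each spanning 180–230 bases. I'll pool them at 0.2 µM per primer and pilot all four lineages first.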